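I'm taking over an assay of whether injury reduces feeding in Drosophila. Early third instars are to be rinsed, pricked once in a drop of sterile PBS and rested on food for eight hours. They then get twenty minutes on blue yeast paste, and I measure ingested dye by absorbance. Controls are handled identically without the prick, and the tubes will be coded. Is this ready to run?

The blinding and matched handling are fine. What I haven't accounted for is that the thing being pierced is pressurized. Once such a compartment is opened, its contents can shift outward, and the size of the needle no longer sets the size of the injury.

At this stage, pricking in PBS regularly sends gut and fat body out through the wound. A larva with a loop of gut outside its body may well take up less dye for purely mechanical reasons. Only the pricked group would suffer this, so the error would favor exactly the loss of appetite we're looking for. Steadier hands aren't a dependable answer.

It isn't ready until I move the puncture under mineral oil, where the organs stay inside. That advantage has been seen rather than quantified, and its basis is unknown, so I'll first check a few batches for protrusions and overnight survival. The revised sheet will call for 50 µL of oil on roughly eight thicknesses of parafilm, and a lateral prick in abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Both groups will then sit in oil on ice for ten minutes. I'll remove any larva with tissue showing before starting the eight hours on food.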